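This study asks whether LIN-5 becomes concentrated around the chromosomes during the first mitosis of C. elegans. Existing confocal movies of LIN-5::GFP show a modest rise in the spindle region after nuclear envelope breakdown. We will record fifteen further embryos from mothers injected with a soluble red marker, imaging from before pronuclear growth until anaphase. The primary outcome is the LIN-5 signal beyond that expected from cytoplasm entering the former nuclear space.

The marker will be nonreactive rhodamine-labeled polyethylene glycol (PEG). Dextran is unsuitable because, unlike PEG, it accumulates in this region with similar timing across sizes, and dividing by it could cancel genuine enrichment. As supporting evidence is sparse, PEG alone must first show pronuclear exclusion followed by a spindle-to-cytoplasm plateau near one. Otherwise, we will change the dye or polymer. For each channel, N will equal centrosome-masked spindle intensity divided by initial mean embryo intensity. After the plateau, we will report E = N_LIN-5/N_PEG alongside N, interpreting values above one as enrichment.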